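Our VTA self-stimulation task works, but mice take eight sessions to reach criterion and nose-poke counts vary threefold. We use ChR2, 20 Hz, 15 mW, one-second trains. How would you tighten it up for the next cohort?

My first target would be fiber placement and expression, the usual sources of that spread. Your stimulation is already in the standard range, and well-targeted mice often learn in two to four sessions.

1. Plot this cohort's poke rates against tip position and expression. If the poor responders are the misses, adjust your coordinates, aiming 0.2 to 0.4 mm above the labeled cells.
2. Use one virus lot, a fixed volume of 300 to 500 nl, and a consistent wait of about four weeks.
3. Implant only fibers with at least 80% transmission, and measure patch cord output daily, turning the rotary joint to catch fluctuations.
4. Habituate mice to handling and tethering for three days, then run one-hour sessions at a fixed time in the dark phase.
5. Reward every active poke outside an ongoing train, with an immediate light or tone cue. Baiting both ports with a crumb on day one speeds discovery.

Keep 20 Hz for one second, with 5 ms pulses and 10 to 15 mW at the tip. If histology doesn't explain the spread, compare 10, 20 and 40 Hz in your current mice before changing settings, since more power adds heat. Expect some variation to remain, and base your criterion on active port preference and stable responding as well as counts.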